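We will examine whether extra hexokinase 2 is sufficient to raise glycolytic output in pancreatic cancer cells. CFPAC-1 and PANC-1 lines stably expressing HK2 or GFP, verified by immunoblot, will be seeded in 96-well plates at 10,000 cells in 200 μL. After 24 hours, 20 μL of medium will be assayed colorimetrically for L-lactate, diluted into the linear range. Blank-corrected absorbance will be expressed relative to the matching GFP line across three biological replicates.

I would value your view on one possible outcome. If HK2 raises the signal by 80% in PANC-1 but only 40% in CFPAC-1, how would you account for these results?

Lactate accumulation depends on both output per cell and the number of cells present, so faster growth of the HK2 lines deserves consideration. However, the wells start with equal numbers, and these lines take roughly 30 to 50 hours to double. Because lactate accumulates throughout the incubation, an 80% increase from growth alone would require roughly one and a half extra doublings within 24 hours, and a 40% increase nearly one. That is implausible for freshly plated cells. Even a 20% faster growth rate would add only about 5% to the signal.

The blank matters for the exact percentages, because serum contributes lactate, roughly 1 to 2 mM in medium with 10% serum, which can rival a day's production by 10,000 cells. A blank of each line's cell-free complete medium removes this. A reagent-only blank would compress both increases, more strongly in the line producing less lactate, but could not create either.

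The remaining explanation is metabolic. Extra hexokinase raises flux to the extent that glucose phosphorylation limits it. As activity rises, glucose-6-phosphate feedback increases and control passes to glucose transport, phosphofructokinase or lactate export. Two cell lines need not reach that point at the same level of HK2.

The results therefore indicate that extra HK2 is sufficient to raise glycolytic lactate output in both lines. Given medium-matched blanks, the likeliest reason for the larger response in PANC-1 is that it gains proportionally more hexokinase activity or has more spare capacity in the rest of the pathway, while CFPAC-1 starts closer to another limit. Comparing endogenous and total HK2 on the immunoblots will help separate those possibilities. Each percentage refers to its own GFP baseline, so if CFPAC-1 started with twice the output, the two absolute gains would be identical.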